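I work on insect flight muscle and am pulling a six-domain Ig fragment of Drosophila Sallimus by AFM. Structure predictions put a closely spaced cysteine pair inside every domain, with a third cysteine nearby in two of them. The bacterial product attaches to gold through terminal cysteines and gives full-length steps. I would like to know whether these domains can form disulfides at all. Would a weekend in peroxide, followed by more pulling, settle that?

A negative result would settle little. Peroxide by itself can leave internal pairs mostly reduced for days even when their spacing is ideal, so you could wrongly decide that they cannot bond. Ask the question with copper present.

Clear out any EDTA and reducing agent, then treat overnight with 0.3% H₂O₂ plus 1 mM CuCl₂. Keep one tube at 4 °C and another on the bench, as reluctant domains may need the higher temperature. Next morning, restore your anchoring cysteines with 20 mM TCEP on ice for 30–60 minutes. Deeply buried bridges should withstand this. Finish with gel filtration into 10 mM HEPES (pH 7.2), 150 mM NaCl and 1 mM EDTA.

For each possible pairing, subtract 0.4 nm of contour length per enclosed residue and convert to extension at your force. Compare the share of shortened unfoldings with that in untreated fragment, making sure the strongest domains open too. Exclude delayed steps caused by a third cysteine rearranging the bond.

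This recipe comes from titin, so check your fly protein for aggregation and mass changes. Success would show that the bonds can form, although pairing in muscle may differ.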